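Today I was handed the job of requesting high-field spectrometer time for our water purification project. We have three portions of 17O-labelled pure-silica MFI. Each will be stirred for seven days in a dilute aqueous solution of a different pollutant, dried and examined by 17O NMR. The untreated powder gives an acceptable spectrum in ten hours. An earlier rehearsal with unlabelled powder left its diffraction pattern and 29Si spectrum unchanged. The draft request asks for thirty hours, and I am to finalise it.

Thirty hours assumes that the label survives the week, and I doubt it will. Liquid water exchanges oxygen with pure-silica frameworks despite their hydrophobicity. Si–O–Si bonds open and close again, so the rehearsal's unchanged structure tells me nothing about isotope retention.

If a fraction f exchanges with ordinary water, the signal per milligram falls to about 1 − f. Recovering the same signal-to-noise ratio takes 1/(1 − f)² times as many scans. For MFI stirred for a week, f = 0.35 is a rough planning value. That leaves 65% of the signal and requires 2.4 times the scans, so I need about 24 hours per portion, or 72 altogether.

The loss is inferred from uptake in water, and our powder and solutions may differ. Before committing the rest, I will treat a small labelled portion with identical duration, stirring and drying. Its short-flip-angle 17O MAS intensity per milligram of zeolite, divided by that of dry stock, gives me 1 − f.

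I will provisionally request 72 hours, revise after that test, and warn everyone that weaker peaks need not indicate pollutant binding.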